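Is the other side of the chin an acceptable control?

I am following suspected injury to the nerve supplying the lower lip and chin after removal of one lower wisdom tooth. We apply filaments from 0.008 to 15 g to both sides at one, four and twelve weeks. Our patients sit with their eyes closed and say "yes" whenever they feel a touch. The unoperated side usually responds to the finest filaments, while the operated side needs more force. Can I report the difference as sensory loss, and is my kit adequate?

These readings arise when an attentive person reports the faintest touch they can detect, and healthy lips detect very small forces. Your kit is adequate, and comparison with the unoperated side is standard practice.

Chin testing does need different handling in unrestrained rats. They are trained to rear and eat from the tester's fingers so that they will expose the chin, and their withdrawal thresholds while eating average about 16–32 g. That calls for filaments up to 40 g. Their uninjured side can also become less responsive after surgery, making the injured side look hypersensitive.

Your patients simply sit and answer, so there is no competing meal and no withdrawal to provoke. Your control side also responds at the fine end of the set, as it should.

Carry on with matched sites on both sides, step the force down after detection and up after a miss, and include occasional trials without contact. Report the paired difference in log threshold at each visit. A higher threshold on the operated side indicates reduced touch sensation.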